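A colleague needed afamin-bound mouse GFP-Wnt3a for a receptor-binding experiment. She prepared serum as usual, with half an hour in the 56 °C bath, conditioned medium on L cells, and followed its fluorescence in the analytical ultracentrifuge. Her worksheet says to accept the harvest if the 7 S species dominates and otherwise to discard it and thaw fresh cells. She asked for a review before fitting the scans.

Make the next harvest with unheated serum, or add purified afamin to the heated serum, and keep the present cells. The 56 °C treatment weakens serum's ability to form the Wnt3a–afamin complex, probably by damaging afamin. Her scans will likely show a reduced 7 S peak and mostly high-molecular-weight material. Fresh cells in the same serum would face the same shortage of working carrier.

To establish this, she should divide one lot three ways before culture: untreated, heated, and heated with afamin added. She should condition all three together in low-fluorescence medium and collect a blank from nonexpressing cells. Samples should be spun at 42,000 rpm and 20 °C, unconcentrated and free of detergent, to avoid changing the assemblies.

She should then fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), using the medium's measured viscosity η and density ρ. The term v̄ is partial specific volume, and w refers to water at 20 °C. The complex lies near 7.0 S, a probable trimer near 9.6 S, and larger forms beyond. Monomer should be negligible, and a 4.2 S peak shared with the blank is albumin-associated. The larger forms move on dilution and should not be given masses.

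Her acceptance rule also needs changing. She should compare fractions of total area, since even good serum puts only about a third of the signal in the prominent afamin peak and about half in assemblies. How far heating shifts this balance must be measured for her lot and incubation time. Shrinkage after afamin immunodepletion and recovery with supplementation would confirm the peak's identity.

Finally, the existing harvest may still serve for signaling experiments, because the assemblies appear to stay active. She can check reporter output per unit of blank-subtracted GFP fluorescence. Co-culture with cells secreting the Frizzled8 cysteine-rich domain should move signal to about 6.0 S, and sFRP2 should move less, to about 5.4 S. Inactive, disulfide-linked oligomers would respond poorly to Frizzled8.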